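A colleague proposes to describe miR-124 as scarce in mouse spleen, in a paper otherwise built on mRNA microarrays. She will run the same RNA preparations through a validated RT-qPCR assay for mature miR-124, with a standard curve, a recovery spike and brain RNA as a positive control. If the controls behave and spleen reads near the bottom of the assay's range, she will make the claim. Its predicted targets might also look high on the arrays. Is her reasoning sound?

Her reasoning is sound, because the claim rests on a measurement of the microRNA itself.

A reviewer would have grounds to object if she were inferring scarcity from the mRNA profile. Across mouse tissues on microarrays, a target set that sits above the pool of all predicted targets does not identify a microRNA detectably rarer than one whose set sits level with the pool. High target signals alone could not carry her sentence.

Her evidence involves no such inference. The validated assay responds to mature miR-124, whatever the expression of its predicted targets. The standard curve converts that response into an amount, while the spike and the brain sample show that a weak signal is not a failed extraction or reaction. A low value under those conditions means that little miR-124 is present, and the way the targets fall on the arrays does not alter that.

She should run the assay as planned and, if the value is low, state that miR-124 is scarce in spleen, citing the RT-qPCR result.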